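Yeast growing in raffinose should keep a galactose-inducible gene switched off. With the shortened promoter GALL, they express some anyway, probably because the shortening weakens repression. A researcher who picks it for its low output can expose cells to a protein before the experiment begins.

Mouse geneticists see unwanted output from Ai65F, a fluorescent reporter meant to stay blocked until a recombinase unlocks it. Vessels in the trachea light up without the recombinase, by an unexplained route. What the two share is an off state that is promised by the design and fails on measurement.

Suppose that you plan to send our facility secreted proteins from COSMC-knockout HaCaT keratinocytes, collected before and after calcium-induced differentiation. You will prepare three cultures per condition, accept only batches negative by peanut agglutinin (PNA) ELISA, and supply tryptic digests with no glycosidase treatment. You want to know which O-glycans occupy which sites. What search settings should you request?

Settings chosen from a genotype rely on just such a promise, and an obstructed pathway may still deliver some product. Your counterpart to those intact genes is C1GALT1, the core 1 synthase, which has lost only its chaperone. Any escape here would probably involve protein folding, so measuring transcripts won't settle it. A Tn-only search would drop the extended glycopeptides and exaggerate uniformity.

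COSMC-knockout HEK293 material can carry minor core 1 visible by MS despite a negative PNA result. Other groups' findings are inconsistent, so we advise testing your keratinocytes without presuming either outcome.

Request HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable modifications on serine and threonine, with both allowed on one peptide. If ions appear at m/z 274.092 or 292.103, add sialylated forms (+291.0954 Da per NeuAc). Ask us to validate core 1 using m/z 366.140 and electron-transfer spectra. Where its absence is essential, use a C1GALT1 knockout and send that material for verification.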